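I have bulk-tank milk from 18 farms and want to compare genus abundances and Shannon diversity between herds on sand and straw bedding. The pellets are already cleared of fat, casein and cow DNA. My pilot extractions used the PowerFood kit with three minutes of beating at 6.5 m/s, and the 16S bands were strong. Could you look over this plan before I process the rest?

Beating alone gives strong bands but can under-represent Staphylococcus and Streptococcus and lower Shannon diversity. Digest first with lysozyme plus 100 U mutanolysin (30 minutes, 37 °C), then proteinase K (30 minutes, 55 °C). Heat for 10 minutes at 70 °C, beat and column-purify.

Harder beating is not automatically more accurate. Compare gentle and hard settings after digestion, using a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, and keep whichever best matches its known composition. Results vary between labs, so also extract replicates of one tank's milk with and without enzymes.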